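Staining for NG2 and a division marker is intended to count multiplying precursors of the brain's myelin-producing cells. After irradiation, however, more of the resident immune cells divide, and they can also be NG2-positive. Their response gets added to the precursors' unless a second stain, Iba1, excludes them. In general, disturbing a tissue can change which cells a trusted marker picks out.

**Exercise**

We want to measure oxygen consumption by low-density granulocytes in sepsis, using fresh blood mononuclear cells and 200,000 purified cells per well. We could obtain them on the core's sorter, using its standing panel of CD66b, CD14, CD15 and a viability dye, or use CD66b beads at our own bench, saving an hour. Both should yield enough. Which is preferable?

**Solution**

The bead route lets one marker speak for a lineage in a disturbed system, so whatever shares that marker contributes to the reading. Sepsis corresponds to irradiation, CD66b to NG2, and monocytic cells to the brain's immune cells. Because monocytes generally respire more than mature neutrophils, their presence would probably exaggerate granulocyte mitochondrial activity.

In sepsis, CD66b beads can bind both CD66b-high granulocytic cells and CD66b-low CD14⁺CD15⁻ monocytic cells, in proportions that remain poorly defined. A CD66b purity figure lumps them together.

Choose the sorter, where CD14 can do what Iba1 does. Display CD66b against CD14 on live singlets, record each population's share, and collect the CD66b-high CD14⁻ cells. Reanalyze an aliquot from every patient for both markers before plating.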